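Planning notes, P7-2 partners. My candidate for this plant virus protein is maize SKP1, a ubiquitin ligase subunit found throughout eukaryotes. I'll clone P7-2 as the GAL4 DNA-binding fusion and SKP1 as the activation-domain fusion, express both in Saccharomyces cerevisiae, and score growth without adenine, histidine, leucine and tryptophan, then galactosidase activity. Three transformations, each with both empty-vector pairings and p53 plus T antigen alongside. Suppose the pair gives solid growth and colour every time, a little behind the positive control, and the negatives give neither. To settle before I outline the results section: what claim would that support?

Growth without leucine and tryptophan shows that both plasmids are present. Growth without adenine and histidine, together with galactosidase activity, shows that three reporters have switched on. The empty-vector pairings exclude either fusion doing this alone, and three transformations make an odd clone very unlikely.

SKP1 is well conserved, so could a yeast protein be holding the two fusions together? Maize SKP1 may well associate with yeast cullin or F-box proteins. For that to explain the result, though, P7-2 would have to bind one of those yeast proteins, and enough of the three-part complex would have to assemble at the promoters to give a signal approaching the positive control. That is possible, but contact between the two overexpressed fusions is the simpler explanation, particularly as SKP1 is an adaptor that binds many different partners. Even a bridge would leave them associated in yeast, which is what I am reporting, so it doesn't alter the outline.

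Running a little behind p53 plus T antigen makes this a strong reporter response. I won't translate that into affinity, since expression and folding also set the signal. I'll show the selective plates and galactosidase results with all controls alongside, and leave any role in ubiquitination during infection for the discussion.

The supported claim is that P7-2 interacts reproducibly with maize SKP1 in the yeast two-hybrid system, identifying SKP1 as a candidate host partner.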